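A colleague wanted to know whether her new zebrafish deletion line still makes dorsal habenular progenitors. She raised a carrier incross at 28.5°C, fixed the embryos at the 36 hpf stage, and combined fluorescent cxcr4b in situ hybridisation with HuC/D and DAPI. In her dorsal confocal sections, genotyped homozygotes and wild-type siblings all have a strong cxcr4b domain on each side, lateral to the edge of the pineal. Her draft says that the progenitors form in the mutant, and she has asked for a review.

Keep the conclusion as written, and finish the figure in the usual way. Show matched dorsal sections of a homozygote and a sibling, and give the number of embryos positive on the left and on the right for each genotype.

Paired cxcr4b patches deserve suspicion when embryos are fixed at around 28 hpf. Habenular expression has hardly started then, and most of the signal belongs to pineal projection neurons on either side of the midline. Those neurons can remain in a mutant with no habenular progenitors, making it look normal.

Her embryos, however, had reached 36 hpf, when habenular expression is robust, and her sections place the signal outside the pineal. The siblings are all positive, as they should be at that age. The straightforward reading is therefore right, and she has no reason to repeat the experiment.

The claim is also suitably narrow. It says that dorsal progenitors form, without asserting that they later differentiate normally or that the ventral habenula is intact.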